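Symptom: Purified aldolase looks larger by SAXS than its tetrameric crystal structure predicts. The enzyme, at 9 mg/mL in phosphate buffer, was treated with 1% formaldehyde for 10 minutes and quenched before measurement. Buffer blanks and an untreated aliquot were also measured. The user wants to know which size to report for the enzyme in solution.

Likely cause: Formaldehyde at cell-fixing strength can aggregate purified protein within 10 minutes, inflating its apparent size.

Remedy: Report the untreated size. Cross-link a new aliquot with fresh 1 mM BS³ at pH 7.4 for 30 minutes, then add Tris, pH 8, to 50 mM. Expect 1-10 mM BS³ to preserve scattering for up to an hour, whereas even 0.1% formaldehyde allows only about 20 minutes.

Verification: Proteins differ, so overlay the blank-subtracted curves. Reject any treatment that adds intensity below q ≈ 0.5 nm⁻¹.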